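In a ball of tumour cells where half glow green with an added enzyme, focal adhesion kinase, the cells that break away can be mostly dark. Possibly the green cells influence them. Treat the dark cells as controls, and the enzyme seems to hold the ball together, although overall shedding rises.

Parasitologists meet a related difficulty when they deplete a malaria transport protein by withdrawing a drug. Engineered parasites kept on the drug grow well, yet may already transport poorly, perhaps because they make too little protein. Depletion then appears to do nothing. In both fields, a comparison misleads because its supposedly unaffected half is affected.

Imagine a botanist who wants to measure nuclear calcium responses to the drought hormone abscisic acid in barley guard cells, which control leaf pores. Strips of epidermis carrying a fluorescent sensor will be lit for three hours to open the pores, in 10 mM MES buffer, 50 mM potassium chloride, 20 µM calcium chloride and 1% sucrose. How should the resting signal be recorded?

Cells awaiting a stimulus are not necessarily unstimulated, and activity counted as rest is lost from the result. Strips left in the opening solution could be like the dark tumour cells or the thriving parasites, outwardly normal but already changed. Dividing by their elevated fluorescence would make barley seem less sensitive than it is.

In the model plant Arabidopsis, that trace of calcium chloride is enough to drive nuclear fluctuations, despite the abundant potassium. The remedy is to open the pores in the full solution and record in the same mixture without added calcium. The evidence is narrow, so barley needs its own check: 45 minutes in each mixture, including a switch to the hormone's solvent alone. If only the calcium-free traces stay flat, the botanist should use that mixture for both a five-minute baseline and the hormone, after confirming that the cells still respond in it.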